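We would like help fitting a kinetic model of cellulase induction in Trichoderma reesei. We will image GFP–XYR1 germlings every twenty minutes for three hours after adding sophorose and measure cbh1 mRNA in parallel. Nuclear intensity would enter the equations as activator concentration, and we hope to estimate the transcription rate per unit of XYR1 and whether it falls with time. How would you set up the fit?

Validate the input first, because counting detached GFP as activator could mimic falling activity. In non-denaturing extracts of these germlings, full-length fusion declines between one and three hours as GFP-sized fragments rise, though nuclei reportedly shine brightly. Extraction might be responsible, so split samples imaged at those times between your usual preparation and immediate TCA lysis, then blot together with anti-GFP. If both TCA samples are mostly intact, fit to nuclear intensity. If fragments remain prominent, blot TCA lysates throughout and fit to the full-length band, redefining the variable as whole-cell XYR1.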